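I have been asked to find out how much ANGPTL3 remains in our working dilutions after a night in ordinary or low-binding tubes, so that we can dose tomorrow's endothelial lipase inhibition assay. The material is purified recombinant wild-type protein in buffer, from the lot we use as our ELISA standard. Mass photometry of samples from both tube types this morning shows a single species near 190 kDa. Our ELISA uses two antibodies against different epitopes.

Would this ELISA count protein that cannot inhibit? It would in serum, where full-length monomer appears to predominate and is measured against a mostly trimeric standard. There I would need the same monoclonal for capture and detection. These tubes, however, contain purified protein at 190 kDa, which is the trimer, just like the standard. Total and trimeric ANGPTL3 are therefore the same quantity. I will run our usual ELISA in duplicate, compare recovery between the tubes, and divide ng/mL by 190 to get nM for tomorrow's dosing.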